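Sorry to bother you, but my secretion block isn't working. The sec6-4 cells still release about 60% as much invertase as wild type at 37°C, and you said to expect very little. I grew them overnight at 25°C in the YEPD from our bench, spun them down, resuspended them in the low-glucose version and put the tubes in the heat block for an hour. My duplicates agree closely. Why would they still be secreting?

Most likely you are measuring invertase that was secreted before the block took hold. An overnight culture can exhaust its glucose and make invertase at 25°C, and that enzyme stays in the cell wall through the spin. Both duplicates would share this background.

These are the causes I'd consider, in order:

- The cells were already induced. Keep them in log phase in YEPD with 2% glucose, harvest at an OD600 of about 0.5, and subtract a time-zero sample.
- They warmed too slowly or never reached 37°C. Heat blocks warm loosely fitting tubes poorly, so use a shaking water bath and prewarmed medium, and check a dummy tube with a thermometer.
- The medium or strain isn't what you expect. Check whether the bench YEPD is buffered or supplemented, since that can soften some temperature-sensitive phenotypes, and confirm that the strain fails to grow on plain YPD at 37°C.
- Cells broke during the assay, releasing trapped enzyme. Keep detergent and freezing away from the samples used for external activity.

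Next time, shift the log-phase cells to 37°C for 15 minutes while still in 2% glucose. Wash quickly in prewarmed 0.1% glucose medium, resuspend in the same, and take your time-zero sample. After an hour, stop with ice-cold 10 mM sodium azide, then wash and measure external activity on intact cells and total activity on lysed cells. Include wild type, plus sec6-4 kept at 25°C, and normalise to OD.

With a good block, external activity should barely rise while internal activity builds up. To identify the original problem, also assay some uninduced overnight culture. High activity there means carryover, whereas low activity points to the warming. If the mutant still secretes after these changes, start again from the frozen stock in fresh, plain YEPD.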